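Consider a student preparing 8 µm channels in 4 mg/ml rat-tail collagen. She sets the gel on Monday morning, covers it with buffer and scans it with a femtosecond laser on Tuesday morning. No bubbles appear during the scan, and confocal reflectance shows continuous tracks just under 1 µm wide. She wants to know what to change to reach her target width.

Laser-written channels tend to close when collagen is used straight after setting, because the young gel cannot hold the space opened by a bubble. This gel has already spent a day hydrated, so its age needs no correction. Thin tracks without bubbles have the ordinary explanation that the dose is below the cavitation threshold. Since dose scales as power divided by scan speed, she should slow the scan or raise the power until cavitation begins at her working depth. Once the gas clears, she can measure the lumens and confirm bead flow.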